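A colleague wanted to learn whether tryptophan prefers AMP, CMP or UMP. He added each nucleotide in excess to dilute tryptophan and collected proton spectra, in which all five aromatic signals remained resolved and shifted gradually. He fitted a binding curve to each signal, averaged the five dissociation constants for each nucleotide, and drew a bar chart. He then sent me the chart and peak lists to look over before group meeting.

The separate fits are useful diagnostics, but the averaging should go. A proton that hardly moves, or moves almost linearly, can return an extreme Kd that dominates the mean and swaps two bars.

He should first see whether the large, saturating curves agree. If so, he should fit all five simultaneously to δ = δ₀ + Δδmax·L/(Kd + L), with L the nucleotide concentration and only Kd in common. This favors the more reliable shifts. The new chart should show that value, its bootstrap interval and the individual estimates as dots. A nucleotide producing no curvature cannot be placed.

If strong, saturating curves disagree, with intervals for their log Kd differences excluding zero, he should check pH, metal contamination and the reference. Any remaining conflict calls for apparent constants reported by proton.

He should then remove each proton in turn and rank again, naming any whose removal changes the order. Because pooled fitting is unvalidated for amino acid–nucleotide pairs, an important preference also needs support from a different technique.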